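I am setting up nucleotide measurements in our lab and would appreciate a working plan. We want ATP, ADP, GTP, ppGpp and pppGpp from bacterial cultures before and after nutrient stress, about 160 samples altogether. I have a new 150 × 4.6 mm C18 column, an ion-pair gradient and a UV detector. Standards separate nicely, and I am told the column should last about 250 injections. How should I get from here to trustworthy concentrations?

The most important addition is a regular EDTA wash. ppGpp can split into a sharp component and a flat one after only 30–50 injections, so integrating the obvious peak reads low for most of the column's life. The likely culprits are divalent metals, which bind phosphates and largely survive solvent cleaning.

1. Record the area, width and symmetry of a ppGpp standard now, and again every ten injections. Good ATP or GTP peaks cannot vouch for it.
2. Check that the packing tolerates pH 8. Every 20–25 injections, run 20 mL of 5% acetonitrile, then 20–30 mL of 50 mM EDTA at pH 8.0, then immediately 30 mL of 5% acetonitrile. That last rinse keeps EDTA from precipitating in strong solvent.
3. Do your organic wash and reload the ion-pair reagent until retention settles. Wash more often if the standard deteriorates, and suspect column damage if EDTA cannot restore it.
4. Before committing samples, spike extracts at the levels you anticipate. Even a clean column may miss resting ppGpp and show no pppGpp.
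5. If that test fails, keep C18 for the other nucleotides and run these two on a strong anion exchanger (5 µm, 150 × 4.6 mm). Elute isocratically with 0.36 M ammonium phosphate, pH 3.4, plus 2.5% acetonitrile, at 1.5 mL/min, reading 252 nm. Allow about five OD600 units for unstressed samples, and reconfirm peaks by spiking every 10–20 runs.
6. Filter cultures quickly into cold acetic acid, because pelleting distorts the pools.
7. Spike some frozen samples before extraction. Recovery is (spiked area − unspiked area) / pure standard area. Divide each nucleotide's result by its own value, and expect to lose about half the ppGpp.

The metal explanation is inferred, and the interval and volumes are starting suggestions, so let your ppGpp standard set the final schedule.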